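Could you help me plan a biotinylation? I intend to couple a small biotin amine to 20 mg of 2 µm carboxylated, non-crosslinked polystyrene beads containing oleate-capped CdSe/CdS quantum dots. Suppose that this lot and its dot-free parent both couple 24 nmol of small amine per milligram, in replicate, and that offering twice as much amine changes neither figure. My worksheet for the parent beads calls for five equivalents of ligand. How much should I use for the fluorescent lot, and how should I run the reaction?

Use your worksheet as it stands, which means 2.4 µmol of biotin amine.

Borrowing a figure from the parent beads is often a mistake with this material. Loading these dots into this kind of polystyrene typically removes one-third to two-thirds of the small-amine capacity, even while the acid count by titration goes up. If you had only a parent value or a titration, I would ask you to bind a cleavable reporter such as N-APPA to the loaded beads, release it and quantify it in the supernatant.

On your figures, however, the question is already answered. You have amine coupling for the fluorescent lot itself, it is reproducible, and it matches the parent. Because extra amine adds nothing, the agreement does not come from both samples running out of reagent. Whatever the reason this lot keeps its capacity, there is no loss to correct for.

1. Resuspend the stock thoroughly and take 20 mg of beads. At 24 nmol/mg, that is 480 nmol of usable sites.
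2. Prepare five equivalents of ligand, which is 5 × 480 nmol, or 2.4 µmol. From a 10 mM stock, you need 240 µL.
3. Wash the beads into MES at pH 5. Keep Tris and glycine out of the buffers, since their amines compete with your ligand.
4. Add an excess of freshly dissolved EDC and sulfo-NHS, and mix for 1 hour.
5. Pellet the beads, remove the activation solution and resuspend them in phosphate at pH 8. Add the ligand promptly, because the active ester hydrolyzes.
6. Mix overnight.
7. Wash thoroughly to remove free biotin, then transfer the beads to your usual storage buffer.

Write the lot number beside the capacity on your worksheet, and go ahead at the full 24 nmol/mg.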